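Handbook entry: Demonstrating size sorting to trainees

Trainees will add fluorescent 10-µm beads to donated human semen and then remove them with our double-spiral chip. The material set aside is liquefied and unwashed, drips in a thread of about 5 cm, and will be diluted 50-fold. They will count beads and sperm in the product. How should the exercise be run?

Send the sperm fraction through four passes. With semen this viscous, most beads accompany the normally focused sperm on the first, despite dilution.

1. Start with 50 mL, because only about 3 mL will remain, and this must exceed the dead volume.
2. Pump at 2 mL/min per channel, discard the inner output and reload the outer, which holds the sperm.
3. Keep going, since separation recovers after one or two poor passes.
4. Have trainees judge the sort after pass four, when nearly all beads are gone and most sperm remain.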